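"This protein cannot pump" is the tempting verdict when a rhodopsin gives no light-driven current in frog egg cells. Yet a tag placed directly on its C-terminus can silence a working pump, possibly by hindering its action or its journey to the membrane.

"Extra normal protein rescues this yeast mutant" can be equally wrong. A foreign tail acquired during cloning, or a detection tag, can confer rescue that the native protein lacks, by an unknown mechanism. Both verdicts treat an extension as inert.

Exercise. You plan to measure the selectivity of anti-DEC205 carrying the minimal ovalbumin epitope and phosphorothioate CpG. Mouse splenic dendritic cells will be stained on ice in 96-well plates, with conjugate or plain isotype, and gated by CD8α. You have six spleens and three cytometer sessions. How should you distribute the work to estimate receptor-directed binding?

Solution. This design also treats extensions as inert, although they can take interactions away or confer new ones. Peptide and CpG are to the antibody what the tags are to the pump and yeast protein. Here they are known to add binding, so three identical sessions would give a precise overestimate of receptor targeting.

The minimal epitope binds dendritic cells even on ice, including DEC205-negative ones, and receptor blockade leaves that binding intact. CpG can make targeted and isotype conjugates nearly indistinguishable. Spend the first session separating these routes. Include cargo-free antibody and a similarly loaded isotype, titrating around 30 nM. Preincubate for 15 minutes with unlabelled antibody (100 µg/ml), free peptide (15 µM) or non-stimulatory phosphorothioate oligonucleotide (5 µM), alone and in combination. If peptide binding is substantial, postpone the replicates until you have a longer peptide or full-length genetic fusion. Keep the oligonucleotide competitor in those sessions, because CpG brings off-target binding back even on the fusion.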